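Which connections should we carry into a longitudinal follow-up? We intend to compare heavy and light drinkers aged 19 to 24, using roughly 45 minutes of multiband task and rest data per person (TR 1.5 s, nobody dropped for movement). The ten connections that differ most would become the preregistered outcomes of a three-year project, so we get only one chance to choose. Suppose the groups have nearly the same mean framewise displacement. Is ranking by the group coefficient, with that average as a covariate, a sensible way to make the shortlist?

**Best answer:** Make a second ranking before you commit three years to the first. Your list will inherit any confounding in the group coefficients, and similar mean framewise displacement (FD) does not rule out motion. At these ages and with this sort of acquisition, how much people move explains roughly half the variance among FD features. How spiky, how rapid and how persistent the movement is makes up further dimensions.

To measure them, reduce each run's trace to twelve numbers. Seven describe its distribution: mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Two come from a maximal overlap wavelet transform: the share of variance between 0.01 and 0.08 Hz, and the log of variance above 0.08 Hz divided by variance between 0.005 and 0.01 Hz. The remaining three are the Hurst estimates returned by MATLAB's wfbmesti.

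Average those within each drinker, z-score them across the sample, and extract about five principal components. Then ask whether heavy and light drinkers differ on the features or components, and whether either predicts connectivity once mean FD is accounted for.

Now fit every candidate connection twice, first with your planned covariate and then with the component scores as well. Look at how far the group coefficient moves, since ranks can swap over trivial differences.

A connection that fades is not necessarily spurious. An influence of these dimensions on connectivity remains unproven, as does any advantage of the fuller adjustment, which might strip out something real about drinking. Even so, such a connection is a riskier bet for a long project.

If the extra tests show nothing and the coefficients stay put, use your original ten. Otherwise, give priority to connections that remain strong in both models, and put both sets of estimates in the preregistration.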